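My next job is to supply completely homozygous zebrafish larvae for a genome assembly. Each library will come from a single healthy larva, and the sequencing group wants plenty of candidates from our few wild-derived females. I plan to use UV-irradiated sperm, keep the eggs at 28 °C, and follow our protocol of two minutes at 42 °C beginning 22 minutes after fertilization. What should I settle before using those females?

I shouldn't assume 22 minutes is as gentle as any other time. Among selected embryos, tolerance peaks briefly at 18, probably because of the stage reached as pronuclear fusion finishes. But I need larvae per egg, and I can't assume that improves too, since fewer might pass selection.

I'll fertilize several spare clutches in vitro, halve each, and shock at 18 or 22 minutes. Then I'll count larvae with swim bladders against starting eggs, checking ploidy with spreads. My scarce females get the 18-minute treatment only if it wins that count.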